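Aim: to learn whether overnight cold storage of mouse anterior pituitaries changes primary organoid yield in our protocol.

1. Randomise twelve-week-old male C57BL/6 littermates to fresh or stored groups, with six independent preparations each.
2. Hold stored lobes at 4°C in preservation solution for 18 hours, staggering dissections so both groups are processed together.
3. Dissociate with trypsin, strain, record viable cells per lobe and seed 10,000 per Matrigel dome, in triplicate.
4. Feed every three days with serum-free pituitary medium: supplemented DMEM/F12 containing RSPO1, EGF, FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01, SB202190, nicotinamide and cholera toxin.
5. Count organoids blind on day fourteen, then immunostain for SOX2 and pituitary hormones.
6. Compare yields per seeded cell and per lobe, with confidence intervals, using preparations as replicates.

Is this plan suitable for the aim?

If this comparison were to mislead me, I would first suspect the point where equal numbers of viable cells are seeded. Cold storage could kill fragile endocrine cells while sparing SOX2-positive progenitors, so stored tissue might look as good as fresh, or better, despite having lost material. However, the plan records viable cells per lobe and reports yield both ways, which would expose that enrichment. Cells that pass the viability count but die after rewarming would lower organoid yield, and that is part of the storage effect being measured.

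Next I wonder whether the culture could hide a difference by barely supporting growth in either group. The medium supplies WNT potentiation, EGF, FGFs and inhibition of BMP and TGF-beta signalling, which suits adult mouse pituitary progenitors. Only a small fraction of cells will form organoids, but 10,000 per dome should give countable numbers by day fourteen. As a rough estimate, an anterior lobe yields a few hundred thousand cells, comfortably above the 30,000 needed. Endocrine cell clumps might be mistaken for organoids, although two weeks of growth and the SOX2 and hormone stains should reveal that. Sparse hormone staining would be expected in this expansion medium.

I also considered whether storage changes how readily trypsin releases cells. It might, but the question concerns yield in this particular protocol, so altered digestion belongs in the answer. Staggering means that the groups are dissected at different times of day, which affects hormone secretion. I see little reason for a shift of about six hours to change the number of largely quiescent progenitors much, and processing together removes the more plausible bias from differing enzyme and Matrigel handling.

I am fairly confident that the plan suits the aim, and I would go ahead as written. The risk of a hidden artefact looks low, and the confidence intervals will show how large a storage loss remains compatible with the results.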